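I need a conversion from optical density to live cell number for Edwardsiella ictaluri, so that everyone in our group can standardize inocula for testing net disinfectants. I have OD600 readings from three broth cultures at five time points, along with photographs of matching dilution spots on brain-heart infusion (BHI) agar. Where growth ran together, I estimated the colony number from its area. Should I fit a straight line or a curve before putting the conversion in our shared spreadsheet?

Repeat the counts before fitting either. The area of a patch does not tell you how many cells landed there, and E. ictaluri can produce patches on plain BHI agar where you would expect colonies. Peroxide in the medium probably prevents solitary cells from growing while crowded ones protect each other. Low counts would give too few CFU per OD unit, so everyone would add more bacteria than intended. The size of the loss is unknown, which rules out correcting the old numbers.

1. **Make all counting plates with bovine liver catalase at 100 U/mL.** This restores isolated colonies. The amount in mg/L is 100,000 divided by the lot's U/mg, or 40 mg/L for a 2,500 U/mg powder.
2. Dissolve it fresh, filter-sterilize it, and stir it gently into autoclaved agar at 45–50 °C, since hotter agar inactivates it. Pour promptly and keep the plates cold and dark.
3. Try one dilution series with and without catalase. Experience is limited to one strain, and neither the dose nor the explanation has been examined closely. Plain agar is acceptable if it gives equal, well-separated counts.
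4. Check for roughly tenfold decreases between dilutions. If patches give way abruptly to empty spots despite catalase, test the enzyme for bubbling in hydrogen peroxide and remake the plates.
5. Regrow at least three cultures, taking OD readings and spotting dilutions together on one plate batch.
6. Incubate at 30 °C. Read after a night and again at 48 hours, and use counts that have stabilized.
7. Using separate colonies only, calculate CFU/mL = mean colonies per spot × dilution factor ÷ spot volume in mL.
8. Fit CFU/mL against blank-corrected OD within the linear range, and record that range in the spreadsheet.

Count disinfectant survivors on catalase agar as well, and make it the benchmark for any selective medium.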